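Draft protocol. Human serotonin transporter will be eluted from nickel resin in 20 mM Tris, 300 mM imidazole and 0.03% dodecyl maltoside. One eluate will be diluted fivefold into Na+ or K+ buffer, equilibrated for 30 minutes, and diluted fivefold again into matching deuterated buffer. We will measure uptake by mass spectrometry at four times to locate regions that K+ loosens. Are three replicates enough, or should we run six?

Comments. Replicate numbers matter once the subtraction isolates the ion, and this one assumes that an ingredient inherited by both samples drops out. That holds only if both states respond to it equally. If one responds more, the excess enters the difference in every replicate, and repetition merely makes the wrong value more precise.

Here the inherited ingredient is imidazole, at 60 mM during equilibration and 12 mM during labeling. For unknown reasons, imidazole has little effect on this transporter in Na+, but raises uptake in K+, including in transmembrane segment 10 (TM10) and TM12 with the C-terminal helix. Six replicates could leave you confidently crediting K+ with that increase.

Equal carryover need not cancel, so spend the extra runs on extra conditions:

1. Dialyse the protein into each ion buffer, holding detergent and lipids constant, and confirm ligand binding.
2. Run each ion in triplicate with and without imidazole, added back at matched pH to 60 mM for equilibration and 12 mM for labeling.
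3. For each peptide and time, calculate uptake in K+ minus uptake in Na+. The bias is that difference with imidazole minus the difference without it.
4. Attribute to the ion swap only differences that exceed replicate error without imidazole.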